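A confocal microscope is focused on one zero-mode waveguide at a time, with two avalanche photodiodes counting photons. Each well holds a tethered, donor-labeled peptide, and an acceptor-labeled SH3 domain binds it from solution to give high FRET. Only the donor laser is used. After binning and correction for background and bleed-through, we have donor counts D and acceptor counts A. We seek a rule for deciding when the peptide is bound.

Let b equal 1 when bound and 0 otherwise. Binding removes d donor counts and adds a acceptor counts. Surface-stuck protein contributes a wandering S, despite donor-only excitation:

D = D0 − bd, and A = S + ba.

Unbound efficiency is thus S/(S + D0), which can falsely cross a cutoff. However, D − D0 contains no S, so define

M = A × (D − D0)² = (S + ba)(bd)².

Apart from noise, M vanishes whenever b = 0. Exclude donor blinks and bleaching, and estimate D0 as each molecule's upper donor plateau median. Since M scales with brightness cubed, threshold each trace separately, between baseline and clear events.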